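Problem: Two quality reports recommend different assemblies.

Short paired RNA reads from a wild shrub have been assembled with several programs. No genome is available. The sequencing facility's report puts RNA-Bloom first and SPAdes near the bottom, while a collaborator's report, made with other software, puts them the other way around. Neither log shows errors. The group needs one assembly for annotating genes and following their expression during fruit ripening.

Cause: Read-based assembly scores reward different properties. RSEM-EVAL leans toward completeness, and can rate a heavily duplicated or misassembled transcriptome highly even though it penalizes size. TransRate leans toward accurate, nonredundant contigs, even when genes are in pieces. Opposite rankings can therefore arise without any mistake, and adopting either report means adopting its preference.

Remedy: Let full-length recovery and redundancy decide.

1. Confirm the conflict. Remove contigs below one shared cutoff, such as 200 bases, and rerun both scores on one read set. This check matters because the pattern differs among labs and settings, and the scores sometimes agree.
2. Tabulate BUSCO's single-copy, duplicated, fragmented and missing fractions. Total completeness cannot break the tie by itself, as it also overlooks redundancy.
3. Assess full-length recovery from complete BUSCOs and the number of known plant proteins that one contig covers almost entirely. Do not add up coverage from several contigs, which makes fragments look like whole genes.
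4. Assess redundancy from duplicated BUSCOs and the uncovered-base fraction in TransRate. A few percent duplication is typical of lean output, and around a third suggests bloat. The shrub may have many true paralogs and isoforms, so rely on differences between candidates.
5. Set aside plainly incomplete or fragmented assemblies. Among the comparably complete ones, choose the least redundant. Allow more duplication if the aim shifts to finding isoforms, or lean toward TransRate if false transcripts would be expensive.
6. If every adequately complete assembly is bloated, cluster or filter and repeat these measurements. Look for reduced duplication with complete genes retained, even if RSEM-EVAL declines.
7. Examine contigs that match unrelated proteins. TransRate's winner can still carry many false joins.
8. Record both scores and the compromise made.

Limits: The tendencies are drawn mostly from model organisms assembled on default settings. Whether this selection and cleanup improve annotation or expression accuracy has not been tested.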